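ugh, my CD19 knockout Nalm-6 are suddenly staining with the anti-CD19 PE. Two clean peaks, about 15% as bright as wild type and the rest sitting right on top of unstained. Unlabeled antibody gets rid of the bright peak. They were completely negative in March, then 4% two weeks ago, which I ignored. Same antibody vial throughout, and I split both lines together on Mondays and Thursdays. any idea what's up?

Most likely some wild-type Nalm-6 got into your knockout flask during a shared split. A separate, blockable peak at wild-type brightness means about 15% of the cells really express CD19, so the antibody is fine. The climb from 4% could be a growth advantage or repeated carryover.

Less likely, a few unedited or in-frame cells were there all along and have grown out, especially if the knockout was a pool. To tell, sort the bright cells and sequence across the guide site. An in-frame indel points to outgrowth, while pure wild-type sequence in a verified clonal line means contamination. In a pool, it could mean either. STR profiling won't help, since both are Nalm-6.

Either way, I'd bin the flask and thaw a vial frozen in March or earlier. Stain it alongside wild type once it recovers, and bank more if it's clean. If you have no early vial, sort the negatives, ideally as single cells, and recheck for a few weeks, since any stragglers can grow back.

From now on, give each line its own medium bottle, split the knockout first with the wild type out of the hood, and stain before each experiment. If positives return despite that, reclone. Also flag anything done since the last clean stain, because those cells would raise your negative control and make specificity look worse.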